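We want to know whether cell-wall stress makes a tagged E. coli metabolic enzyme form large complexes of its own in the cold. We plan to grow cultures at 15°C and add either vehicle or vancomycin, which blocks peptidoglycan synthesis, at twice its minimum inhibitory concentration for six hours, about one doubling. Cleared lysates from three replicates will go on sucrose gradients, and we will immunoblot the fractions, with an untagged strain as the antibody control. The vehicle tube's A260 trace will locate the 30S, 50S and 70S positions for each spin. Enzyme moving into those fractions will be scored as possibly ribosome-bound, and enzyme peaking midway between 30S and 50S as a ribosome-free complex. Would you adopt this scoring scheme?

The scheme depends on the space between 30S and 50S being free of ribosomal material, so that needs examining along with the treatment itself.

Vancomycin normally penetrates E. coli poorly, but cold is known to sensitize it, and your dose is reasonable provided the inhibitory concentration refers to 15°C. One doubling should allow wall stress to develop. Antibody cross-reaction is covered by the untagged strain. None of those would stop me.

Now consider what sediments at about 40S. A compact protein complex would need a mass of roughly 1.5 to 2 megadaltons, or thirty to forty copies of a 50 kilodalton enzyme. That is possible, but an unfinished large ribosomal subunit also runs there. Ribosome assembly is known to be cold-sensitive, with precursors appearing around 40S to 45S when maturation slows.

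Would there be enough to matter? A cell with 10,000 ribosomes that doubles in six hours makes about 30 a minute. If assembly takes twenty minutes in the cold, around 600 large subunits are unfinished at any moment. That would be a slight shoulder in absorbance, yet enough to carry much of an enzyme present at a thousand copies.

Vancomycin does not target ribosomes, and slower growth might shrink that pool. However, if stress delays maturation more than it reduces synthesis, or starts subunit breakdown, intermediate particles would accumulate only in treated cells. Your vehicle trace would miss them. An enzyme bound to them would give a reproducible, treatment-dependent peak exactly where you would score it as ribosome-free. I cannot say this will happen, but I am confident that position alone cannot distinguish the two explanations.

I would keep the experiment but score the midway peak as an unassigned large particle. Record A260 from the treated gradients too, and if that peak appears, rerun split lysate with and without enough RNase to destroy the ribosomal peaks. A shift toward the top would indicate an RNA-dependent particle. Only a peak that stays put should be called a candidate ribosome-free complex.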